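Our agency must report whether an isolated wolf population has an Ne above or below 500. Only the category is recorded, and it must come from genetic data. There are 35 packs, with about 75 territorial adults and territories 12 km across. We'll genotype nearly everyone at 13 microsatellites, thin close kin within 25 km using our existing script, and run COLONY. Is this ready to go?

Best answer: Your filter is wider than the family groups it's meant to trim, and such filters can shift an estimate by removing informative individuals too. In thoroughly sampled wolves, thinning at 25 km instead of 10 can lower sibship Ne by 35-45%, against expectation and for reasons unknown. Anyone who needs the value itself should thin at territory scale and compare it with the pack count.

To spoil your report, though, the bias would have to drag a value above 500 to below it. With 35 packs, your Ne should be somewhere near 35. The script might return about 20, and both figures are less than a tenth of the threshold. Run it as it stands and report the category.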